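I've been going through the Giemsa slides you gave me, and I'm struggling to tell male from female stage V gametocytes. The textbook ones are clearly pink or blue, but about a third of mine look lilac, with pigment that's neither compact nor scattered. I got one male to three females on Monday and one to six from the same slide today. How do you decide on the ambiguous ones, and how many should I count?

When the colour is ambiguous, go by the nucleus, and if that doesn't settle it, score the cell as undetermined. Colour shifts with stain pH and smear thickness, so lilac cells are common.

Assuming these are P. falciparum, work under 100x oil where the red cells lie separately, and check in this order:

- Make sure it's stage V, with rounded ends and usually a gentle curve. Pointed, spindle-shaped cells are stage IV and are much harder to sex, so tally them separately.
- Look at the chromatin. Females have a small, compact, darker red nucleus, while males have a larger, paler, diffuse one.
- Use pigment and shape as support. Females tend to be longer and slimmer, with pigment tight around the nucleus. Males are blunter, with more dispersed pigment.
- Judge colour last, against clear examples on the same slide.

I'd call a cell when the nucleus and one other feature agree. Don't default to female, because pale males are already easy to miss.

Your two results may not really disagree. One to three is 25% male and one to six is 14%, and if you counted 50 cells, the 95% margin is roughly 11 percentage points either way. Both are plausible for a culture. Aim for 200 sexed cells, which narrows that to about 6 points, or 100 for a rough check at about 8. Follow a fixed, non-overlapping track, score every gametocyte and report the undetermined number alongside the ratio.

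Counting more won't fix inconsistent calls, so photograph 30 cells, including awkward ones, and score them twice in shuffled order on different days. Bring me the ones you change your mind on, and we can agree a reference set to keep by the microscope.

If a third are still uncallable, stain a spare smear in fresh 10% Giemsa at pH 7.2 for 15 to 20 minutes. If many look immature, smear the culture again two days later.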